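Blocking N-type calcium channels can make dendritic calcium go up. I had to read that twice. These channels activate potassium channels that end the voltage spike, so without them the spike lasts longer and more calcium enters elsewhere. What I take from this is that control minus drug measures everything the drug changes, whichever target is on the label.

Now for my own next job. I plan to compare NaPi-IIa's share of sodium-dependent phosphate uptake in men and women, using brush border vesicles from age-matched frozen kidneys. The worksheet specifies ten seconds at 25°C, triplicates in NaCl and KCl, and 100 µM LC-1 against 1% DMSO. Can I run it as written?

I am also naming a component after one drug's effect while other routes contribute to the total. Any of them that responds will end up in my answer. My other routes are NaPi-IIb and NaPi-IIc, and since losing them lowers uptake, my error would be an overestimate, unlike the dendrite's. I could even pin a sex difference in those transporters on NaPi-IIa.

The neuronal problem arises through coupling, and calls for voltage recordings. Mine is plain lack of selectivity: LC-1 blocks all three SLC34 members, and overstates human NaPi-IIa by roughly 20–40 percentage points.

So I'll add selective BAY-767 as a third arm, and titrate both drugs from 1 nM to 100 µM to look for plateaus. With KCl uptake subtracted, I'll call vehicle V, BAY-767 S and LC-1 P, and check that V ≥ S ≥ P within error. For each donor, NaPi-IIa will be (V − S)/V, NaPi-IIb/c will be (S − P)/V, and non-SLC34 transport will be P/V.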